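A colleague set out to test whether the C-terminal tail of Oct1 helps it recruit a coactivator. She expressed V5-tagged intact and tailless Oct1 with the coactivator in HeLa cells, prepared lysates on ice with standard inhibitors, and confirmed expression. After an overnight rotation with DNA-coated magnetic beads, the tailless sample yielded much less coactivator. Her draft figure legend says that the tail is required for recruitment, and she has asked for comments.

The legend assumes that tailless Oct1 was still present in the morning. Truncation can make a protein vulnerable to degradation in lysate, and neither chilling nor a standard cocktail reliably stops the proteasome. The expression check came too early to reveal this.

I recommend repeating the experiment with 20 µg/mL fresh MG-132 added to the existing inhibitors in every sample and maintained throughout binding. That dose is borrowed from sparse experience with truncated Oct4, so she should include a DMSO-only pilot. For each bait and the coactivator, she should divide the whole-reaction signal after incubation, including beads, by the signal before it. Values well below one call for a shorter incubation or different inhibitors. Dividing by a nearly vanished bait band will not repair the present figure.

She should also confirm that her probe supports this coactivator, because monomer and dimer sites can favor different partners. Since the constructs may alter coactivator expression, the revised figure should show bound/input coactivator, minus the coactivator-only ratio, at comparable bait recovery.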